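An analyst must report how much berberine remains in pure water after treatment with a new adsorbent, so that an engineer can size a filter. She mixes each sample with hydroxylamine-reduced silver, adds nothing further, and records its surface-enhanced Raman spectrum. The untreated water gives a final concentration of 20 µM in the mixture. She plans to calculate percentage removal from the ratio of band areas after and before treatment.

When berberine itself aggregates this silver, signal is absent at 0.1 µM, greatest near 1 µM and severalfold weaker at 10-100 µM.

**1. Will her ratio work?**

No. Removing 95% would increase the signal.

**2. What should she do?**

She should measure standards spanning 0.1-100 µM, then each sample and serial dilutions in fresh colloid. Strengthening on dilution indicates a concentration above the peak. She should quantify using dilutions on the calibration's rising side.

**3. What helps locate the peak?**

She should seek the strongest extinction near 700 nm. Neither visible aggregation nor monolayer arithmetic pinpoints it.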